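Picture a fishing boat tied up at the dock, its tracking unit sending nothing. If we count port calls only when a position arrives from inside the port, this one never happened, and two trips become one. Notice the general fault: we have required evidence that a whole class of real events fails to supply.

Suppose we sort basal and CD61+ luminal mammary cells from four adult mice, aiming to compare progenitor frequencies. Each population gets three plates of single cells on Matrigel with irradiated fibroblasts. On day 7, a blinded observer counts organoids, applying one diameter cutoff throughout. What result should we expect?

The cutoff is our required signal, and a small clone is the silent boat. Which population stays quiet? That takes biological knowledge: luminal clones contain severalfold fewer colony-forming cells. Expect to miss about half the productive luminal wells but few basal ones. Basal progenitors will look commoner even if the frequencies are alike, and blinding won't help.

A hidden port call can be inferred from existing records, but we need another experiment. Harvest each well alive, including all those scored empty, and replate it into an adherent colony assay. After 6–7 days, divide wells yielding epithelial colonies by wells assayed to get frequency. Then divide each positive well's colony count by the fraction plated, and report that output separately.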